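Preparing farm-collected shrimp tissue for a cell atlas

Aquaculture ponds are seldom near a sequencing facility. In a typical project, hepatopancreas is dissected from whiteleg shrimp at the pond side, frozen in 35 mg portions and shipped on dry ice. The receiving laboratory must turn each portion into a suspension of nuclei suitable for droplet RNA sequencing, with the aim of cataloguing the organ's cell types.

In this organ, freezing followed by thawing in buffer does the work of lysis. The familiar five to ten minutes in 0.03% Tween-20 is consequently excessive and can leave the freed nuclei unusable, even with inhibitors present. Leave the detergent out.

Make a base of 73 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂ and 10.5 mM MgCl₂. Supplement it with 0.01% BSA for mincing or 40 U/mL RNase inhibitor for washing.

Let the portion thaw in 1 mL of mincing solution on ice. Cut for one minute, then triturate for 30 seconds with a P1000 and 30 with a P200. Filter at once through 40 µm and then 20 µm strainers to prevent blocked channels. Rinse with 1 mL of mincing solution, add 3 mL of wash, and centrifuge (500 g, five minutes, 4°C). Take up the pellet in 700 µL of wash.

The conditions have not been formally optimised, so stain a practice sample. Blebbing calls for gentler handling, and only visibly trapped nuclei justify more force.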